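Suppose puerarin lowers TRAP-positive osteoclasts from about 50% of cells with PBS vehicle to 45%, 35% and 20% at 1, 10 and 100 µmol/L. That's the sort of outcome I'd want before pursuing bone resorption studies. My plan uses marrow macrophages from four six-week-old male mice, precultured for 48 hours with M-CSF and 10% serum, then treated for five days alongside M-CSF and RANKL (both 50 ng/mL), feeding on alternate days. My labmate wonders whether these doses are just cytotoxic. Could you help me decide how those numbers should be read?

I would read those numbers as dose-dependent inhibition of osteoclast formation, by about 10%, 30% and 60% relative to vehicle. If the trend holds across the four mice, it justifies moving on to resorption studies.

Cytotoxicity is an unlikely explanation. Puerarin is a polar isoflavone glucoside that enters cells poorly and is generally well tolerated in culture over this range, and PBS adds no solvent toxicity. Your endpoint is also a percentage of the cells present, so indiscriminate killing would reduce numerator and denominator together. To get from 50% to 20% through death, puerarin would have to selectively remove about three quarters of the differentiating cells, or thin the precursors enough to hinder fusion. Either would mean substantial cell loss, which is improbable with this compound and would be evident in the total counts you already collect to calculate the percentages. Showing those totals per field alongside the percentages is the direct way to answer your labmate.

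For the analysis, score TRAP-positive cells with at least three nuclei as osteoclasts, treat each mouse as one replicate, and compare each dose with that mouse's own vehicle wells. The five-point drop at 1 µmol/L may fall within ordinary variation, so the conclusion will rest mainly on 10 and 100 µmol/L. Those are the two concentrations to take onto bone slices, where fewer osteoclasts should translate into a smaller total pit area.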